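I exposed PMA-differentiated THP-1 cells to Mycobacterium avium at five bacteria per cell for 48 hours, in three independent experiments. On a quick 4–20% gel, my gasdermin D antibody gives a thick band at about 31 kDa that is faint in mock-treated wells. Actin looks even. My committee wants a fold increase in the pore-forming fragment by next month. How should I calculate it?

That thick band may be two fragments, so rerun the lysates before calculating anything. Mycobacteria can produce a close pair in THP-1 cells, with only the upper matching the pore-forming species. If they are equally intense, you would measure twice the true signal. Switching antibodies may simply show both again.

1. Treat spare differentiated cells with LPS (100 ng/mL, four hours) followed by nigericin (20 µM, 30 minutes).

2. Load this positive control next to your mock and M. avium lysates, at 20 µg each, on 12% Bis-Tris. Resolve the 30–32 kDa region fully and expose lightly.

3. Select whichever band lines up with the control, as the upper-band assignment is not widely tested. A lane containing both control and sample helps with close calls.

4. For each experiment, divide that band's actin-normalized intensity by the mock value. If mock is at background, present band/actin without a fold change.

Show your committee any second band separately, as a fragment of unknown activity. Your number describes cleavage, and demonstrating pyroptosis would require a separate test of gasdermin D dependence.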